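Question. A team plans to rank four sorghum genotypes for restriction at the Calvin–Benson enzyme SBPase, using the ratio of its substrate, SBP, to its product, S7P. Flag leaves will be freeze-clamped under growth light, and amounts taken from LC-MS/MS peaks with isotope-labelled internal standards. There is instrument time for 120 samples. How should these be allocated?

Model answer. The ranking depends on each peak representing only material engaged in the process of interest. If something else gives the same signal, the amount reads high, and replication merely makes the wrong value more precise. In mouse thymus, ordinary qPCR can find a transgene's RNA in unexpectedly many cell types, possibly because it also counts the noncoding strand.

Here the doubtful total is SBP. In maize and cassava, much of it stays unlabelled in ¹³CO₂, indicating either an inactive pool or an indistinguishable compound. Standards reveal neither. Sorghum's kinship with maize is only grounds for suspicion, but a genotype with more inert signal would wrongly rank as more restricted.

Allocate samples to labelling first. Feed each genotype ¹³CO₂ at ambient concentration under growth light and temperature. An unlabelled control and five times from ten seconds to sixty minutes, in triplicate, use 72 samples and leave twelve per genotype for the ranking. If SBP labels like neighbouring intermediates, use its total. If it plateaus well below S7P, estimate each compound's active fraction as one minus its wholly unlabelled fraction, and multiply the amounts accordingly. Do this separately for each genotype, and report both raw and corrected rankings.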